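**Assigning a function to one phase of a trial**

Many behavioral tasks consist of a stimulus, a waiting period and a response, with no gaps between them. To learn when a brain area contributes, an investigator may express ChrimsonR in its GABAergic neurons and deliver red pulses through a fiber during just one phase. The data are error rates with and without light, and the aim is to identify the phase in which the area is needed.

The inference depends heavily on pulse rate. Cortex can recover much more slowly than opsin and GABA-A kinetics predict, so a conventional 40 Hz train may also suppress the following phase, whose errors are then misattributed. With 2 ms, 2 mW pulses, begin near 10 Hz in motor cortex and 20 Hz in the superior colliculus, where slower trains may silence only partly. These values are provisional. Record each region in awake animals across several rates, and adopt the lowest that nearly abolishes firing, provided recovery is brief relative to the next phase.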